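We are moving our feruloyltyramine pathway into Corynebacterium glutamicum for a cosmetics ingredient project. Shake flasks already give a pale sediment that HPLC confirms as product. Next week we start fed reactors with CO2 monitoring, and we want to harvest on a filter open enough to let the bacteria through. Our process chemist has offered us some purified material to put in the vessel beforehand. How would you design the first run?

Keep that material as an HPLC standard and run unseeded. Seeding normally limits supersaturation and gives larger crystals, but in live E. coli cultures making this compound it can worsen filtration. It does so without improving titer or sparing the cells their initial fall in respiration. The evidence is slim, and your host may behave differently.

Use defined medium at pH 7 and feed ferulic acid with 10% excess tyramine. About 5 mM/h suits dense E. coli, so start lower until you know your strain's capacity. Allow dissolved product to climb to several times its solubility and come down on its own. Wait out a CO2 dip lasting a few hours, but reduce the feed if it persists early on while substrate accumulates.

On harvest day, pull the broth through a 16–40 µm frit, confirm that your cells pass, and wash the cake with 2% HCl. Record filtration time and recovery. Only if these disappoint should you try smaller, sieved or later seed additions, always alongside an unseeded reactor.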